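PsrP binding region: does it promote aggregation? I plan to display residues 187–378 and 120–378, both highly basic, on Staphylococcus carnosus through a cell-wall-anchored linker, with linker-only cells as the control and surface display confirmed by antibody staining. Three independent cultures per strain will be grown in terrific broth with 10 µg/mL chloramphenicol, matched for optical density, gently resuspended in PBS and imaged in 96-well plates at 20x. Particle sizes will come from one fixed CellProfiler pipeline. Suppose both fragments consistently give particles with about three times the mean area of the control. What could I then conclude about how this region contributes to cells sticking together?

The obvious reading is that this region binds a protein partner on neighbouring cells, and that residues 187–378 are enough, since adding 120–186 gives no further increase.

However, both fragments are highly basic, and a long polyanion such as DNA could bridge cells coated with them. Is there enough around? Terrific broth contains about 24 g/L yeast extract. Its nucleic acid is mostly RNA and much is degraded, but even a rough allowance of 0.01% DNA gives a few micrograms per millilitre, and lysed staphylococci will add longer strands. Gentle resuspension in PBS cannot be relied on to remove DNA held at many points. Linker-only cells lack the basic surface that would capture it, so they do not control for this. Bridging and direct adhesion could both give the threefold increase.

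To separate them, I will treat all three strains with DNase I in buffer containing magnesium and calcium, alongside buffer-only and heat-inactivated enzyme controls, then wash and add purified DNA back. Clumps that disperse and re-form would indicate DNA bridging. Clumps that also survive a broad-specificity nuclease would favour direct binding to the cell surface, although the partner could still be teichoic acid.

The conclusion that holds from the present design is that displaying residues 187–378 is sufficient to promote aggregation under these conditions. It does not establish direct protein–protein adhesion.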